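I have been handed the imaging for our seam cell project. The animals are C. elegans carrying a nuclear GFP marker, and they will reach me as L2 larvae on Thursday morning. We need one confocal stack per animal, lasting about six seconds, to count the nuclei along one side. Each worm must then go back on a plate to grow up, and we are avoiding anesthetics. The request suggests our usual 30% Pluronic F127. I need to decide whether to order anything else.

My first question is whether the gel will hold them. I remember that it fails with adults, which crawl through it at roughly 120 µm per five seconds. Pressing them lightly over 40 µm spacer beads still leaves about 24 µm. They only settle to 1–2 µm with 30 µm beads, which flatten them to half their width or slightly less and supply friction against the glass. They tolerate that well for short sessions.

But I am imaging L2s, and larvae stay still in the gel alone. The usual mount is right, and I have no beads to order. These are my steps.

1. I will dissolve F127 at 30% w/v in cold water ahead of time and store it at 4°C.
2. On Thursday, I will pick about ten larvae into 10 µL of buffer on a slide.
3. I will put cold solution around the drop and on a coverslip. It gels near 12°C, so I have two minutes to finish mounting.
4. I will lower the coverslip gel side down, flatten the gel gently, and let it set at room temperature.
5. I will collect the stacks, aiming to finish each slide within ten minutes.
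6. I will lift the coverslip, dissolve the gel in buffer, and pipette the larvae onto a plate.

Labs have had mixed results with these mounts, so on the first slide I will follow one nucleus in several animals at six-second intervals before setting my crop. Internal structures can shift a few microns even in a stationary worm, and I can register the slices if that affects counting. I will also keep some unmounted siblings to compare with the recovered animals.

I can tell the group that we are going ahead as requested.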